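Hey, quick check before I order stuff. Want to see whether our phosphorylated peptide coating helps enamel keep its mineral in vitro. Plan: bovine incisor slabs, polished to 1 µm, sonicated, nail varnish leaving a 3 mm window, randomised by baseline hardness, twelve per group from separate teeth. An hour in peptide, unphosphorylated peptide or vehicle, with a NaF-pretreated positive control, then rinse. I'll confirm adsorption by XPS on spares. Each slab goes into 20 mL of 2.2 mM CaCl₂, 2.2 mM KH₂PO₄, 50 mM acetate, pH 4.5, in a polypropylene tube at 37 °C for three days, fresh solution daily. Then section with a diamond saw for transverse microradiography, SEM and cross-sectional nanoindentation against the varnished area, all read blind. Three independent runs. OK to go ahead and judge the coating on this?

The acid bath is where I would look first, since it has to produce a measurable lesion without simply etching the surface away. Acetate at pH 4.5 with 2.2 mM calcium and phosphate is undersaturated with respect to enamel, but contains enough mineral ions to favour subsurface loss. Three days should give bovine lesions roughly tens of micrometres deep or somewhat more, which suits microradiography. With 20 mL over a 3 mm window and daily replacement, dissolved mineral is unlikely to stall the attack.

Could the peptide appear protective just by altering the solution? After rinsing, the amount carried on such a small surface should be trivial beside that volume of buffer. It might desorb in acid, particularly as its phosphate groups become more protonated, but failure to stay attached would be a real limitation of the coating. The unphosphorylated peptide tests whether phosphorylation matters, and separate tubes prevent fluoride from reaching the other groups. Enamel's own phosphorus would obscure that signal in XPS, but increased nitrogen over vehicle-treated spares can show adsorption.

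I also wonder about the readouts. Sawing can chip softened enamel, and drying can affect indentation and SEM appearance. Those are ordinary preparation issues, though, and the varnished area provides both a surface reference and sound enamel from the same tooth. Microradiography measures mineral directly, so you are not relying on hardness or a smooth-looking surface as a proxy. The fluoride group will help show whether the assay can detect protection if the peptide does nothing.

Finally, there is no saliva, pellicle or remineralisation phase. That would matter for predicting performance in the mouth, but your question is whether coated enamel keeps its mineral in vitro, and a continuous acid challenge tests that directly.

I would go ahead as planned. None of these risks seems likely to mislead you with these materials and controls, and I am fairly confident that the experiment will give a fair judgement of the coating under this challenge.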